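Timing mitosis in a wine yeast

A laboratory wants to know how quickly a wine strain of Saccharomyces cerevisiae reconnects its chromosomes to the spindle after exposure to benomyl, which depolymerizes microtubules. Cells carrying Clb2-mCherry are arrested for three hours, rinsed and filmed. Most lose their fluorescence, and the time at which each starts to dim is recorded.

Dimming marks APC/C activation and leaves attachment unknown. Cells can slip past an unsatisfied checkpoint even after the drug is gone. Following a long nocodazole arrest, over half of the yeast cells that fully degrade Clb2 may start with Mad2 still on kinetochores. That proportion needs measuring afresh for this strain and drug. Film Mad2-GFP alongside Clb2 from G1, and set a threshold at 1.1 times the highest G1 Mad2 localization score. Count a cell as having satisfied the checkpoint only if it is below threshold when Clb2 begins falling.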